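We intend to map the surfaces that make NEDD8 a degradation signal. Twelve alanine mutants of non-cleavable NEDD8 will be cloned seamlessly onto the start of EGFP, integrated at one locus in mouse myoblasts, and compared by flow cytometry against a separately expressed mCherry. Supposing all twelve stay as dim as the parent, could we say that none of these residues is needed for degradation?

You would be treating dimness as evidence of destruction in a construct that leaves no gap between the test domain and its tag. A partner so close can prevent the tag from fluorescing, most likely by impairing its folding or maturation, although that is unproven. Low signal then has two explanations: little protein, or protein you cannot see.

A mutant that escaped degradation would still have NEDD8 against the start of EGFP. It could be much more abundant than the parent and look almost the same, leading you to dismiss the very residue you were seeking. The mCherry corrects for expression differences between cells, but cannot reveal this.

The result would be uninterpretable, because the parent fusion is itself nearly dark in mammalian cells. Put eight residues between NEDD8 and EGFP before making the series. Such a spacer can bring back fluorescence with rapid turnover intact, though the evidence covers just one, so try two candidates.

In your myoblasts, accumulate each spaced parent using 10 µM MLN7243, which blocks ubiquitin activation, for two to three hours. Work out the rise in fluorescence per rise in blot signal, and require a value near that of a destabilized GFP known to be bright. Confirm a short half-life by cycloheximide chase and blot, then build the mutants on the backbone that passes.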